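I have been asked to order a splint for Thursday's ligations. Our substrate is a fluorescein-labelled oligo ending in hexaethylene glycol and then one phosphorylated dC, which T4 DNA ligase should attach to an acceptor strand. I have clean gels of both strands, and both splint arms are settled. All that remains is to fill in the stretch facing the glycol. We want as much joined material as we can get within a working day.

Most people would put in five or six adenines, reasoning that their stacking will continue the helix. That stiffness is what worries me. The glycol extends to 24.5 Å and typically spans 0.79 of that, about 19 Å. Six stacked bases cover about 29 Å, so my dC would seldom reach its partner. Two cover 18.6 Å, which fits. Thymidines also forgive excess length, apparently by looping out, although that is an inference from yields and geometry.

I will therefore order two thymidines, with a three-thymidine version to check the choice. I will mix 3.3 µM substrate with 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. ATP stays at 33 µM or less, because more strands the adenylated intermediate.

Samples taken over six hours will go on a denaturing gel, where I will measure substrate, product and the adenylate just above the substrate. Most of the dC should ligate, and a mismatched splint should give roughly a hundredth as much product. If substrate simply sits there, I will revisit the spacer first.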